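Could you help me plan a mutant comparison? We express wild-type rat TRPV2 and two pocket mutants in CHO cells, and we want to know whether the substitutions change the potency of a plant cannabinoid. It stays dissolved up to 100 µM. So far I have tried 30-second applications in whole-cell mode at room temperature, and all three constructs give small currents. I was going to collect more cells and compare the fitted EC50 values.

Prime each cell once with an agonist-free heat ramp to about 60 °C, then run its concentration series at a constant 42 °C. You need both parts. Priming enlarges responses to a weak agonist, but at room temperature they can still be climbing after minutes. Your 30-second readings could make a slower mutant look less sensitive, however many cells you average. Recording warm brings the plateau within reach.

1. Use calcium-free solutions with 5 mM EGTA outside and 10 mM inside. Patch one cell per coverslip, since its neighbors get heated too.
2. Break in at 25 °C and hold at −70 mV without agonist.
3. Heat once at 5 °C/s to about 60 °C. In wild type, confirm a steep inward current near 55 °C.
4. Bring the perfusate to 42 °C and keep it there. Hold at 0 mV, ramp from −100 to +100 mV at 0.4 V/s every second, and obtain a stable baseline.
5. Apply 10, 30, 60 and 100 µM, waiting for a plateau each time. Add concentrations where pilot responses change most.
6. Subtract the primed 42 °C baseline. Fit I = Imax/[1 + (EC50/c)^h], where c is concentration and h is the Hill coefficient, separately at −100 and +100 mV.
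7. Heat vehicle and untransfected controls identically to expose drift and leak.

Before comparing constructs, check each one's heat threshold and standing current at 42 °C, because mutations can change both. Four concentrations constrain three parameters weakly, so call an EC50 unresolved if its curve still rises steeply at 100 µM. Report the others as apparent values for heat-primed channels at 42 °C.

Support for this approach is limited to one agonist and few cells, and 42 °C is a working choice. Inspect your first time courses to confirm that they flatten.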